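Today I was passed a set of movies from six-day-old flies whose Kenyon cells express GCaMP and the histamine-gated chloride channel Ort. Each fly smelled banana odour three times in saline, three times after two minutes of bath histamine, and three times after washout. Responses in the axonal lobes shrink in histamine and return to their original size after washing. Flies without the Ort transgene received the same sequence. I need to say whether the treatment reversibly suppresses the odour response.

Can I take the returning axonal signal at face value? I would not if it had crept back during days of continuous channel activity. With prolonged NaChBac expression, Kenyon cell axons can show normal calcium despite almost no spikes. In that setting I would count spikes during current steps at the behavioural time point, or at least image the somata.

Here, though, the inhibition starts when histamine enters the bath and lasts only minutes. The signal returns when the ligand is removed. Although the flies have carried Ort for days, their cells have not spent those days under this inhibition. Slow compensation is not a reason to distrust the comparison, so I will use the lobe movies as they are.

First I'll register the frames and confirm that changing solutions did not shift the focal plane. I'll draw one anatomical region per lobe, reuse it across all three conditions and subtract the background.

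For each presentation, F0 will be the average just before odour onset, and the response will be the mean of (F − F0)/F0 during a fixed odour window. I'll look at raw F0 too, in case bleaching or histamine has moved the denominator. Averaging the repeats leaves three numbers per fly.

From those I'll calculate two paired changes: histamine minus saline for suppression, and washout minus histamine for reversal. I'll compare each with the corresponding change in flies without the transgene, which covers habituation, rundown and other actions of histamine. The sample size is the number of flies. My plot will join each animal's three points, with confidence intervals on the changes and on any gap remaining after washout.

If the drop and rebound are specific to the Ort flies, I'll write that histamine reversibly suppresses their axonal odour responses. The existing recordings are sufficient for that.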